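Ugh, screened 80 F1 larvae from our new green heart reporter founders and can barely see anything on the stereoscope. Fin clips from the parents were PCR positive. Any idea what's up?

Most likely, few or none of those larvae inherited the transgene. Injected founders are mosaic, so a positive fin clip doesn't tell you it reached the germline. Many won't transmit, and those that do may pass it to only a few percent of their offspring. Eighty larvae is a thin screen if they came from several founders.

The next possibility is that you have carriers with weak expression, from a poor insertion site, silencing or a problem in the construct. If the injected embryos had convincingly green hearts, the construct is probably fine. Otherwise, sequence the plasmid and inject a fresh batch to check it before making more crosses.

It could also be the viewing conditions. Put a known green fish under the same stereoscope, and if that looks dim too, check the lamp and GFP filter. Screen at two to three days, anaesthetised, in a dark room and at high zoom, looking from the ventral side. The yolk glows faintly by itself, so compare with wild types and look for signal that beats.

The quickest way to settle it is to check a dozen or so larvae on a confocal or compound scope, including any faint candidates, then PCR the clutch for the transgene in pools of five to ten. Include wild-type DNA and a positive fin clip as controls. Negative pools mean no transmission in that sample. Positive pools mean you have carriers, so image and genotype individuals. Green hearts on the better scope point to a dim line or the stereoscope, while dark carriers point to the insertion or construct.

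For the next round, outcross each founder separately to wild types and screen 100 to 200 embryos apiece. Raise positives from two or three founders, since brightness varies a lot between insertions. If 15 to 20 founders give nothing, reinject, using fresh transposase mRNA if this is Tol2, and raise only embryos with broad heart expression.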